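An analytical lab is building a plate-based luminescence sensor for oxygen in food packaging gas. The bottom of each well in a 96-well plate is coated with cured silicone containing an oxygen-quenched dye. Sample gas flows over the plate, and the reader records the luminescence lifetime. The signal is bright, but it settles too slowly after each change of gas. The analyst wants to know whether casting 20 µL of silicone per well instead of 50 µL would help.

A luminescent response to a gas depends both on transport through the covering layer and on the condition of whatever emits the light. When the emitters are living cells in culture medium, thinning the layer can weaken the response despite faster delivery, possibly through drying or a reduced substrate supply. Here the emitter is a dye in cured silicone. It has no water to lose and consumes no substrate, so the usual transport calculation holds.

Oxygen dissolves at the surface and diffuses toward the well bottom. For a flat film of thickness L on an impermeable base, the slowest relaxation time is τ = 4L²/(π²D), with D the diffusivity of oxygen. At fixed well area, L is proportional to the volume cast. The ratio of settling times is therefore (20/50)² = 0.16, provided that gas exchange above the film is fast.

The final lifetime depends on oxygen partial pressure and should be essentially independent of thickness. Less dye gives less light, but there is brightness to spare. The analyst should cast the 20 µL films and calibrate with known gas mixtures as usual.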